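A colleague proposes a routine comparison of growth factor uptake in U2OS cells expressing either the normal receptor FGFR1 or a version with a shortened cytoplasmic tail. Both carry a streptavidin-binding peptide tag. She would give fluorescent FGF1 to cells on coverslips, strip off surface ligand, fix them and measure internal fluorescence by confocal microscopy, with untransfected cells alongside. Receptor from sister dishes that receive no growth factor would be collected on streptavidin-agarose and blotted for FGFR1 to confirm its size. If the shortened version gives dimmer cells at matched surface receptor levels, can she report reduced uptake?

Yes, she can, and the plan is sound as written.

The pairing of FGF1 with streptavidin-agarose catches a reviewer's eye because of what happens in ligand pull-downs. Recombinant FGF1 added to that resin binds strongly to the beads themselves. Denaturing elution then releases it along with the receptor-bound ligand, so the FGF1 band overstates receptor binding. Such experiments need a test of the ligand on empty resin, and often a change to the related ligand FGF2.

Her fluorescent FGF1, however, goes only onto coverslips and is measured inside cells. It never meets a bead. The resin is used on separate, untreated dishes, and the only protein read from it is the receptor. Whatever makes FGF1 cling to beads cannot contribute to either measurement.

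She should acquire all images with the same settings, subtract the mean internal fluorescence of untransfected cells, and compare the two lines across independent experiments. Lower fluorescence at matched surface receptor levels means that less FGF1 has accumulated inside. I would approve the experiment with FGF1 and the resin unchanged.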